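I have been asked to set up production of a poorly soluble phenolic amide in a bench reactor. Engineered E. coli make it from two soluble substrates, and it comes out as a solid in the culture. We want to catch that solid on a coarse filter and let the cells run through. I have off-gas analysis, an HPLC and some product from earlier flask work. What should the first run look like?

My instinct is to seed with that leftover product, since lower supersaturation normally means bigger crystals. In a live culture, that can backfire. With feruloyltyramine, seeds remove the spike in dissolved product but make the broth clog the filter, without raising the titer or preventing the dip in respiration. Perhaps growth gets spread over many small particles, though that is unconfirmed.

So I will add no solid and let the product nucleate by itself. I will feed at about 5 mM/h at pH 7 and allow dissolved product to climb to several times its solubility before it falls. CO2 output may halve for up to five hours. I will intervene only if it stays low while substrate accumulates, slowing the feed early on or harvesting if it is late.

I will book the 16–40 µm sintered filter for harvest day, because stored broth filters worse. Some related amides clog even unseeded, so mine needs its own test. The case against seeding is thin, and if this run fails I can try a small dose beside an unseeded control, comparing filtration time and recovery.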